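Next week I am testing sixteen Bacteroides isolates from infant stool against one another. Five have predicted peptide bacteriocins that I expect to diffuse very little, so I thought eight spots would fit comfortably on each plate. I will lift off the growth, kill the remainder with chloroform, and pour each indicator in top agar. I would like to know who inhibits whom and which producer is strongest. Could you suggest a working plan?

A peptide that hardly moves through agar can still travel a long way over it. Left on the surface, it can apparently be swept up by the arriving top agar, so expect possible streaks and outlying patches as well as cleared footprints. Observations of this are sparse, and nobody can give you a reliable separation distance. Use your crowded plates only to nominate candidates.

Before lifting the growth, trace every footprint on the dish. Keep your pouring technique constant, skip the swirl, and record the entry point and direction.

When the lawns have grown, look everywhere. Note clearing over each footprint, streaks extending from it, and unconnected patches as three different observations. Something resembling a tear or a plaque may be bacteriocin activity, so do not insist on a halo. Work back along streaks to their likely sources. If stray clearing covers a second isolate, leave that isolate undecided, and never use proximity to assign a patch.

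Put most of your effort into the next round. Grow each candidate alone and overlay it with the relevant indicator, alongside a plate lacking any producer. Where you cannot tell the source, all eight isolates need this treatment. Enter an interaction only when inhibition recurs, allowing its outline to differ. A strain that inhibits itself remains a valid candidate.

Pour some repeats from the opposite edge. If the streaks reverse, displacement is likely. If blank plates develop comparable holes, troubleshoot the top agar. In strains you can manipulate, check that deleting the predicted gene weakens inhibition and that complementing it brings inhibition back, since appearance cannot identify the molecule.

Finally, the longest smear need not indicate the strongest peptide. Keep these scores qualitative. Compare dilution endpoints in broth, or with roughly 5 µl drops of peptide on overlays that have already set. Include solvent alone, because even weak acid can suppress a lawn.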